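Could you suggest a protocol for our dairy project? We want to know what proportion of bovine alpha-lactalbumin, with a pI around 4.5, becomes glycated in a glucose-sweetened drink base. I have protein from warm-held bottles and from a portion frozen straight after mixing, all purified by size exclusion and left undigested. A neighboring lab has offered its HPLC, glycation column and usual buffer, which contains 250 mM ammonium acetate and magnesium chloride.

A quick run in that buffer could count unmodified alpha-lactalbumin as glycated, because salt can make acidic proteins stick nonspecifically to boronate columns. Begin with 100 mM ammonium acetate, pH 8.6, without magnesium. Run both samples at several salt levels, keeping the lowest that gives little binding of the frozen control and consistent replicates. Elute with 400 mM sorbitol in that buffer, since less can leave protein behind. Divide bound area by bound plus flow-through area at 280 nm. These settings come from one enzyme, so check both fractions by intact mass spectrometry.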